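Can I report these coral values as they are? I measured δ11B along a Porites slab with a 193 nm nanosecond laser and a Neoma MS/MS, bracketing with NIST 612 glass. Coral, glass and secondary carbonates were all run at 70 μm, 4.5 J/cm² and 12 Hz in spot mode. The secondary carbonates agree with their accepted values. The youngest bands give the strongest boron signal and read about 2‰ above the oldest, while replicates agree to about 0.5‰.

Yes, your ordinary bracketed values are the ones to report.

High δ11B alongside a strong signal would deserve suspicion if you had gained that signal by opening the beam on the coral while leaving it narrow on the glass. With your kind of laser and spectrometer, that pushes carbonate values upwards, although plasma loading and experience with older instruments would suggest a drop. The remedy would be to remeasure at equal diameters, even if the two materials ablate at different rates.

You used 70 μm throughout, with the other laser settings also shared, so there is no size mismatch to explain the young bands. Their stronger signal presumably comes from more boron or easier ablation, and it is no reason to shrink the spot there.

Subtract the gas blank, divide each coral 11B/10B ratio by the mean of the neighbouring glass ratios, and convert to δ11B using the glass's accepted value. Quote the secondary carbonates and your propagated uncertainty alongside. A 2‰ difference is well beyond your scatter, so go on to interpret it as a feature of the skeleton.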